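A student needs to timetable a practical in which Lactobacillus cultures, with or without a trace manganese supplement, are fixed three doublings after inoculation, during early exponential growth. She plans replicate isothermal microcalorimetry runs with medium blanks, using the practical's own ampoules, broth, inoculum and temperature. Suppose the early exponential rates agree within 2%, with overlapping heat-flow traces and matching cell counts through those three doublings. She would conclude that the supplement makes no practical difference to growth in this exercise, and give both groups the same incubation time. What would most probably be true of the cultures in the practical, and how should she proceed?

The first thing I would check is whether calorimetry represents the exercise. Sealed, unstirred ampoules can differ from classroom flasks in oxygen supply, which matters because many lactobacilli rely on manganese for protection against oxidative stress. But she is using the practical's own ampoules, broth and temperature, so that mismatch does not arise.

Next, heat reports metabolism, and cells can release similar amounts while dividing at different rates. Her matching counts deal with that. Equal exponential rates could also conceal different lag times, which would upset a timetable, but overlapping traces and matching counts from inoculation onward leave little room for such an offset.

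Could manganese already in the broth, or carried over inside the cells, be masking a requirement? It could, and that may well explain the agreement. However, the class will use the same broth and inoculum, so their cultures should have the same supply. A difference might emerge as reserves are diluted or the culture becomes dense and acidic, but these cells are fixed after an eightfold increase, within the interval she has measured. Her conclusion is confined to this exercise and needs no extrapolation to later growth.

That leaves the size of the residual difference. A 2% difference in rate over three doublings amounts to 0.06 of a doubling, or about 4% in cell number. With an hour's doubling time, it would shift the endpoint by under four minutes, which should disappear into ordinary pipetting and counting variation.

I am confident that, given those results, both sets of cultures would be in early exponential growth at practically the same density when fixed. She should go ahead and give both groups the same incubation time, using the measured time from inoculation to three doublings.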